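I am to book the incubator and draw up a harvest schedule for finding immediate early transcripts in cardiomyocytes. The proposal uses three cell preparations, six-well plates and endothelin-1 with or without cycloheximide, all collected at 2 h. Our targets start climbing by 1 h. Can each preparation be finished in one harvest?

One harvest leaves the start of the response unwatched, and anything held back at first gets time to recover. Yeast mutants with poor chromosome pairing can look much healthier after prolonged meiotic arrest, probably because the DNA breaks they need keep accumulating. My inhibited cultures could similarly regain lost ground, probably because cycloheximide activates stress kinases and blocks feedback repressors. I would then list protein-dependent transcripts as immediate early.

Resistance at 2 h won't justify that label, even if the drug alone does almost nothing. I'll book harvests at 1 and 2 h, plus 30 minutes for any faster risers, each with untreated, stimulus-only, drug-only and combined wells. Anything down by 20–80% early goes under probable second phase. Only inhibition below 20% from onset onward qualifies as immediate early.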